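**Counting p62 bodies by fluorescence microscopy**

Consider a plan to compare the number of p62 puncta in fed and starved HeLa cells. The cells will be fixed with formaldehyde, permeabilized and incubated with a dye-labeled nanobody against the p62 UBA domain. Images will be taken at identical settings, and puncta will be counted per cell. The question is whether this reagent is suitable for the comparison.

A UBA nanobody can break up p62 oligomers, even though they form through the distant PB1 domain. This matters when the binder meets p62 that is free to rearrange, as in a purified sample or a living cell.

Here, fixation crosslinks the structures before the nanobody arrives, and even a disruptive binder can work as a stain. No assembly test is needed. Stain both groups identically, confirm specificity with p62-knockout cells, and apply one intensity threshold throughout. Use the nanobody and compare the counts as usual.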